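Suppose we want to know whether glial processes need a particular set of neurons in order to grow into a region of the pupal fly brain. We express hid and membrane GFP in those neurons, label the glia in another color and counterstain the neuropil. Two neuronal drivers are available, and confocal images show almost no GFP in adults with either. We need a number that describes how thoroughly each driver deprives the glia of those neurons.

Begin with what must happen before a membrane disappears. Hid accumulates, the cell dies and its remnants are cleared. Together these delays can span days. Let f(t) be the fraction of normal membrane remaining at stage t. The glia encounter f during their ingrowth, whereas adult images show only its final value. Two curves can both end near zero and be far apart earlier. Indeed, f may still be about one half two days after driver onset. That estimate rests on few brains of one cell type, so we must measure our own curves.

Mean GFP is roughly k × e(t) × f(t), where k is imaging efficiency and e(t) is the signal from an intact population. Mean counterstain is roughly k × n(t), where n(t) is the neuropil signal. Within the same region and depth, dividing approximately cancels k:

R = mean GFP / mean counterstain ≈ e(t) × f(t) / n(t).

Controls without hid have f = 1. At the same stage they share e and n, provided the tissue is preserved, so:

Loss = 1 − f(t) ≈ 1 − mean R(ablated) / mean R(control).

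Adult controls would leave developmental changes in expression uncancelled.

The procedure follows. Compare drivers with different onsets, including one starting at least a day and a half before ingrowth. If single neurons are to be spared by heat-shock recombination, recombine after they emerge but before the driver activates. Measure loss at the start, middle and end of ingrowth, and in adults. Choose the driver with the smallest f during ingrowth that preserves neuropil layers and input targeting.

Finally, compare the glia between drivers. A stronger effect with earlier removal suggests masking by residual membrane, although drivers may differ in strength too. Unchanged ingrowth supports independence only while f was small. Because f combines living cells with debris, separating them requires soma counts or caspase staining.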